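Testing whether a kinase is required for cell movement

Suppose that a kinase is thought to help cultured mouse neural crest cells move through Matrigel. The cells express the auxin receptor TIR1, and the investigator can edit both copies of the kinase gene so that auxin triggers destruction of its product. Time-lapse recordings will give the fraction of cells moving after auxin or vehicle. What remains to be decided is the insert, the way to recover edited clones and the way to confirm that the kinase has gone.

Choose the insert first, and keep it to a linker, a minimal degron and a short epitope such as HA. Add a fluorescent protein only if the kinase must be imaged live. Although convenient, it can impair the kinase enough that vehicle-treated cells already move poorly. Auxin then destroys the protein without reducing movement further, even while less demanding phenotypes still respond.

The other choices follow. Recover clones with a separately expressed drug marker or by sorting for transient fluorescent Cas9, and genotype them. Establish the depletion time by blotting for HA.

Next, record parent and edited cells in Matrigel, with and without auxin, in at least three biological replicates. If P is the untreated parent's moving fraction, and V and I are the edited line's fractions with vehicle and auxin, tagging costs 1 − V/P and depletion removes 1 − I/V. The cost should be near zero, and the parent should not respond to auxin.

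This check matters because the case for small tags rests on few examples. A low V with a similar I calls for a relocated tag or an independent perturbation, and does not show dispensability.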